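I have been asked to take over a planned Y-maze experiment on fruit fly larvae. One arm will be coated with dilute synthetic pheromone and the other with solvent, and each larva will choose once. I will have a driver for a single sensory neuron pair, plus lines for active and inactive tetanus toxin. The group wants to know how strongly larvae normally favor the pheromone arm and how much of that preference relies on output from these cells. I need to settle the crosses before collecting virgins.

My first thought is to compare active toxin with inactive toxin and call the latter normal. But on dilute synthetic pheromones, larvae expressing inactive toxin under R58F10-GAL4 lose part of their attraction, ending up between non-expressing and silenced animals. I should be ready for that in my maze and check for it. With only two groups, I could understate both the normal preference and the deficit and never notice.

The most important addition is therefore a group expressing neither toxin. I will cross UAS-TNT to the stock carrying my driver's empty landing site. I will also keep the inactive group, or I could end up blaming silencing for a loss that happens without synaptobrevin cleavage.

I will match backgrounds, stage the larvae alike and run all three genotypes in each session at the working dose. My score will be pheromone choices minus solvent choices, divided by total choices. That gives B for non-expressing larvae, I for inactive toxin and T for active toxin.

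Next I will calculate three differences, each with a confidence interval. B − T is the total deficit. B − I is what goes missing without cleavage. I − T estimates the extra loss from blocked synapses, as long as the two toxin lines are alike in background and expression.

If I falls below B, I can imagine the inactive protein stressing the cells, but I can also imagine trouble with the driver, the insertion or the background. I would run the driver alone and the inactive-toxin insertion alone beside the rest. A low score in either would make backcrossing or replacing that line worth an attempt. A drop only when both are present would point toward expression.

If the extra cross fails, I will label I as the inactive-toxin response and note that normal preference may be stronger. Otherwise, I will report B as normal and I − T as my conservative figure for silencing.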